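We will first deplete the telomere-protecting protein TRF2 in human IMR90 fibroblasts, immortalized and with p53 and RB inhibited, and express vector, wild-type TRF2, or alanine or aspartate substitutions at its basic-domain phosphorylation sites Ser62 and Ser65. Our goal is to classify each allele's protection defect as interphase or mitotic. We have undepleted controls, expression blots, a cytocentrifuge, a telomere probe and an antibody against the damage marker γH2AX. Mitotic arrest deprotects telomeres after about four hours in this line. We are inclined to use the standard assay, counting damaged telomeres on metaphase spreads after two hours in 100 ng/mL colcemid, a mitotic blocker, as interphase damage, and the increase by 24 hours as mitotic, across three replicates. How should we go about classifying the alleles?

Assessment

A metaphase spread collected after two hours of colcemid shows damage inherited from interphase plus anything acquired since mitotic entry. Calling it all interphase damage works when the second contribution is small, and the four-hour delay seems to ensure that. But that delay describes cells with normal TRF2, and TRF2 is part of what resists mitotic deprotection. Depleting or mutating it could shorten the delay considerably.

Suppose an allele protects well in interphase but fails within the first hour of mitosis. Cells collected at two hours have been arrested for anything up to about that long, and γH2AX forms within minutes, so many would already show damaged telomeres. Those would be counted as interphase damage. With the susceptible ends already marked, the further increase by 24 hours could also shrink. A purely mitotic defect could thus receive the opposite label, and three replicates would simply repeat the error. The undepleted controls would not expose it, because they retain the normal delay.

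Residual endogenous TRF2 and unequal transgene expression could also shift the counts, but the vector, wild-type rescue and blots give a reasonable handle on both. Selective loss of damaged cells before mitosis worries me less, since inhibiting p53 and RB lets cells with deprotected telomeres keep cycling.

What remains is the ambiguity about when the damage arose. Shortening colcemid treatment would reduce it, but every spread still comes from a cell that has entered mitosis. Interphase nuclei answer the question directly, using the probe and antibody already available.

I would classify interphase protection by counting telomeric γH2AX foci in interphase nuclei from cultures without colcemid, then read both sets of spreads against that. Excess nuclear foci relative to wild-type rescue indicate an interphase defect, possibly with a mitotic one too. Normal nuclei with excess damage on spreads, even at two hours, indicate a mitotic defect. I cannot say that any allele will fail early, but the risk is substantial enough that I would not classify from spreads alone.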